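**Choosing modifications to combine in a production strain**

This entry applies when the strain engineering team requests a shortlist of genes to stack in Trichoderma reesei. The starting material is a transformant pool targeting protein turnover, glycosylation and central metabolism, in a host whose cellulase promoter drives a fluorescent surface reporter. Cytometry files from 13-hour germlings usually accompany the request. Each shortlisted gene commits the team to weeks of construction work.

Base the shortlist on protoplasts sorted after about three days of induction. Germling fluorescence suits transcription-factor libraries but can miss these targets, which probably matter only under heavy secretion. Protoplasting makes older mycelium sortable and leaves enough reporter signal despite removing the wall.

1. Grow fresh spores for 24 hours at 28 °C in minimal medium with 2% glucose to build biomass. Treat the parent identically throughout, because it sets the gate.
2. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose. Shake at 160 rpm for 72 hours so that secretion becomes heavy.
3. Digest the collected hyphae at 30 °C in osmotically stabilized buffer containing 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful.
4. Filter away hyphae and cellulose to prevent clogs. Use about 1 M sorbitol and low pressure to limit bursting.
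5. Look for a bright tail beyond the parent. If there is none, try harvesting later before rejecting these genes.
6. Sort the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Collect triple the number required, as only about a third survive.
7. Allow 96 hours at 28 °C with gentle shaking for regeneration, then plate 10 µL on potato dextrose agar to obtain spores.
8. Measure endoglucanase in flasks around day five of induction, since fluorescence could be intracellular. Divide by mycelial protein, because leftover cellulose inflates dry weight.
9. Compare with a marker-matched parent, as an auxotroph can exaggerate gains. Include random transformants to learn whether sorting helped.
10. Identify the modifications in confirmed clones and shortlist those.

Support for this approach is limited. The effect of timing has not been separated from those of inducer and cell form, and enrichment over random picking is unmeasured. Treat 72 hours as a first setting and check it against a secretion time course.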